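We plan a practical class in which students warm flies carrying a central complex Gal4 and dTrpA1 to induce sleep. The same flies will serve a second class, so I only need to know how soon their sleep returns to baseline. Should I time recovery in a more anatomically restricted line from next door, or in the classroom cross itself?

A broad driver can switch on bystander cells, whose effects are then blamed on the target. In one such line, reduced sleep after activation probably comes from the ventral nerve cord, so a claim about homeostasis would call for tsh-Gal80.

That may happen in your flies too, but you are asking only how long the disturbance lasts. The wait is the same whichever cells turn out to be responsible, and a narrower line might recover on a different schedule.

Use the classroom cross. Record baseline, apply the planned warming, and follow recovery beside parental controls until sleep settles back. Book the second class after that interval.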